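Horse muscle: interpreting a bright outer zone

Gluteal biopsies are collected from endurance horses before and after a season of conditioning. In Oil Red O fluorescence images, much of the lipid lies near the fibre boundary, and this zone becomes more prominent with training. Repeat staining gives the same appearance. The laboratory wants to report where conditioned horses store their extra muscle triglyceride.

Possible cause: The dye may be exaggerating the outer store. Oil Red O can undercount droplets by half or more and may label membrane lipids near the boundary. Repeating the stain repeats the error.

Action: Verify the location with BODIPY 493/503 or electron microscopy. For BODIPY, fix spare cryosections with both time points on one slide, label fibre type and laminin, and stain for 20 minutes in darkness. Acquire images within a day using 488 nm excitation, and log the emission band. In at least 13 fibres per type per sample, measure the interior and outer zones of 2 and 5 µm. Keep thresholds uniform, express lipid as 100 × stained area / zone area, and test the zone-by-time interaction.

Interpretation: Distrust an outer preference that vanishes with BODIPY. Support for this advice is narrow and comes from people, so compare both dyes on adjacent equine sections, remembering that BODIPY may also be imperfect.

If no sample remains: Report increased staining, note that interior changes could be undetected, and leave the storage site open.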